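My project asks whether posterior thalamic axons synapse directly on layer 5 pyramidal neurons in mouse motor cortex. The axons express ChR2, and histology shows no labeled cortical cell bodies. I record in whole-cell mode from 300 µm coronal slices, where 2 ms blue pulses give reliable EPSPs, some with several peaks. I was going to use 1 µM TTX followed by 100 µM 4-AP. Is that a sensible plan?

Wash in 1 µM TTX, then add 100 µM 4-AP with the TTX still present, just as you propose. TTX prevents local neurons from relaying excitation and usually removes the whole response. By blocking potassium channels, 4-AP lets ChR2 depolarize the thalamic terminals enough to release transmitter again, so the component that returns is monosynaptic.

The recipe changes when you record in a living animal and illuminate strongly through a craniotomy. There, direct EPSPs persist at about 20 mW in 1 mM topical TTX alone, and 4-AP would be a needless convulsant. Your cells are in 300 µm slices, which bath drugs reach readily and where rescue with 4-AP remains the right test.

Collect a stable baseline, confirm in TTX that current steps evoke no spikes, and deliver the same pulses in each condition while monitoring access resistance. In a few cells, finish with NBQX and AP5 to verify that the recovered response is glutamatergic. Report cells without recovery as having no detectable direct input, since weak connections can be missed.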